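A short tag on the tail of the enzyme ACE2 is supposed to let biochemists fish it out of cell culture. But ACE2 trims protein tails, and during days in the medium it probably clips off its own. Little is recovered, and successful production looks like failure.

Chemists studying how beetles process plant defences face a similar deception. One excreted metabolite changes spontaneously into another during purification, exaggerating the second and suggesting an enzyme that may not be responsible. Both materials keep changing between being made and being examined.

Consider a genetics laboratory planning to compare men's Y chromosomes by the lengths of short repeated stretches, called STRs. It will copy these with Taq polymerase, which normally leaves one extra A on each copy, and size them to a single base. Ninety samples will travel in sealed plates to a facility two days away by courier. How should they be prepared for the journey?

Here too, a product spends days in the mixture that made it, with every opportunity to react further. Taq is the lingering enzyme, as ACE2 is in its culture, and the correctly sized copy is the form at risk, like the beetle's first metabolite. Further additions would make an ordinary allele look like a rare, longer variant.

With some kits, that first A is indeed followed by another base, probably added by surviving Taq. At room temperature the longer form can replace the true one within one to four days. Refrigeration only slows this, and adding more polymerase speeds it. The laboratory should therefore add EDTA to about 3 mM as soon as cycling ends, tying up the magnesium that Taq needs, or freeze the plates at −20°C and ship them frozen.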